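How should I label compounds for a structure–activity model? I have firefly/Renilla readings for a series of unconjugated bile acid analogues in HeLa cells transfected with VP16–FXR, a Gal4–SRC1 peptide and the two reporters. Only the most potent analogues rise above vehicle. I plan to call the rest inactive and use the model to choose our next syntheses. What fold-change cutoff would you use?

Hold off on a cutoff, because your inactive class may contain real agonists. FXR can need cotransfected RXR even when Gal4 binds the DNA. Without it, weaker bile acids can miss SRC1 recruitment entirely, and your model would learn those false negatives.

Retest a strong and a weak agonist with and without unfused RXRα, titrating around 5 ng per 96-well transfection at equal total DNA. This check matters because few constructs have been examined. If RXR uncovers activity, rerun the series at the lowest reliable dose, and assign labels against vehicle wells containing that same mix.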